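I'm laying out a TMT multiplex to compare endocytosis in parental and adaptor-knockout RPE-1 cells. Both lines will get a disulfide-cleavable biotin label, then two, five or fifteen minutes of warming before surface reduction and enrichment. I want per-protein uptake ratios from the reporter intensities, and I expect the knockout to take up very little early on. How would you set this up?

Reserve channels for labeled, stripped, never-warmed cells from each line, and measure their background before committing the multiplex. Biotin that survives on the surface contributes reporter signal just as internal biotin does. It will inflate your early knockout samples most, making the defect look milder.

1. Run a cytometry pilot, because residuals differ between labs for reasons nobody knows. For each line, prepare unlabeled, cold unstripped, never-warmed stripped and warmed stripped cells. Fix, permeabilize and stain with fluorescent streptavidin.
2. Subtract the unlabeled signal and normalize to unstripped cells. The never-warmed fraction is r, and the warmed fraction minus r estimates uptake, f. Calculate the contaminating share as r(1 − f) / [f + r(1 − f)]. A 2% residual contributes about a tenth at 15% uptake, but half at 2%. Judge by your lowest uptake, remembering that single proteins can differ from the bulk.
3. Use the same strip in the pilot and the main run. Working at 0–4 °C with Mg/Ca-PBS washes, treat three times in darkness with 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
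4. Rinse, quench for 10 minutes in darkness with 5 mg/mL iodoacetamide, and wash.
5. Unless contamination is negligible, mask the intact cells for 30 minutes with 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA. In HeLa cells, this removes detectable surface signal without reducing internal signal.
6. Confirm in both your lines that masking lowers r and preserves f. If r stays high, check for cell damage or unintended warming.
7. Wash extensively so that no free streptavidin remains to bind internalized biotin, then lyse without reductant and enrich.

It remains unknown whether the mask endures lysis and enrichment. Keep the never-warmed channels even if you mask, process them identically, and subtract their peptide signals before forming knockout-to-parental ratios.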